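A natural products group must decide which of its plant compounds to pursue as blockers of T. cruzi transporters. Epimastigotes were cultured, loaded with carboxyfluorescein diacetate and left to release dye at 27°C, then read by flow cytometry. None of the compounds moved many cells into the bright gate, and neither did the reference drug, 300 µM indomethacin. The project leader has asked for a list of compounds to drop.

**1. Which compounds can be dropped now?**

None can, because the screen barely detects its own reference drug. The temperature that suits growth can conceal inhibition, probably because untreated cells export slowly and stay nearly as bright as blocked ones. Indomethacin at 300 µM is also too dilute to be a dependable reference.

**2. How should the screen be repeated?**

Above all, move it to 37°C, where known inhibitors can shift several times as many cells. Keep duplicate tubes at 27°C to describe activity at insect temperature. Load with 5 µM dye for 30 minutes, save an aliquot on ice, spin, and allow 30 minutes in prewarmed, dye-free RPMI, with compound present throughout. Use about 600 µM indomethacin and 200 µM MK-571 as references. At each temperature, gate at the vehicle's 95th percentile and subtract its positive percentage.

**3. When is the shortlist trustworthy?**

It is usable once the references respond, cells remain viable at 37°C, and the saved aliquots exclude altered loading. Inspect both arms before discarding a compound, since warming does not strengthen every treatment's effect.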